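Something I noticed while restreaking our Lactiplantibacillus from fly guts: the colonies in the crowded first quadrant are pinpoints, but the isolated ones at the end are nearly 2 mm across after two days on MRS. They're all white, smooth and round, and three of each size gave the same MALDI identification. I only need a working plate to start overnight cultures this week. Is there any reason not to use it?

No, go ahead and use it. That is the normal pattern on a streak plate. Crowded colonies compete for nutrients and acidify the agar around them, so they stay tiny, while isolated ones have room to grow. White, smooth colonies approaching 2 mm after two days are typical of Lactiplantibacillus on MRS, and your matching MALDI results support a pure culture.

Pick one well-isolated colony into 5 to 10 ml of MRS broth and grow it without shaking, with the cap closed, for 16 to 18 hours at 30°C, or 37°C if that is your usual temperature. Use a separate colony for each replicate culture, and include an uninoculated tube as a medium check. The cells tend to settle, so resuspend them before reading the OD, and blank against MRS because the broth is quite dark.

Sealed and stored upside down at 4°C, the plate will comfortably last you the week.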